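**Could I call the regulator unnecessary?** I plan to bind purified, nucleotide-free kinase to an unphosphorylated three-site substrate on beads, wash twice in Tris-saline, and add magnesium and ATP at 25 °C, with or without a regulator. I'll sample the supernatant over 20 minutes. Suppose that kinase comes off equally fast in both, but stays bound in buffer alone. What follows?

**Best answer:** Washing before a functional test raises the question of whether something loosely held has been rinsed away. With a kinase stalled midway through phosphorylation, that can be its ADP. The vacancy probably lets ATP sidestep a regulated exchange, concealing the regulator's role.

For that to happen, there must be ADP to lose. Your kinase starts empty and first meets ATP after the final wash. Any ADP is made during the reaction itself, where its departure is part of what you time.

So the ordinary reading holds. Run the assay as designed and, given that result, report that ATP-dependent release from this reconstituted complex doesn't require the regulator under your conditions.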